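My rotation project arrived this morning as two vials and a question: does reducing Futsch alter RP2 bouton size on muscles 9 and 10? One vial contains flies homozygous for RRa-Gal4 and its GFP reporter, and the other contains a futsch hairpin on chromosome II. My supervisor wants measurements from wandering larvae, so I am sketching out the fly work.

I must get the driver-GFP chromosome, D, in from both parents. A direct cross supplies one copy, which should reveal only aCC on muscle 1 this late, and RP2 might look normal through poor targeting. Two copies should add RP2 on muscles 2, 9 and 10.

I'll make hairpin/hairpin; D/D using double balancers, mate it to D/D, and keep my controls D/D too. Since other labs get varying results, I'll check GFP against HRP in trial fillets and verify Futsch loss in RP2 before trusting any measurements.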